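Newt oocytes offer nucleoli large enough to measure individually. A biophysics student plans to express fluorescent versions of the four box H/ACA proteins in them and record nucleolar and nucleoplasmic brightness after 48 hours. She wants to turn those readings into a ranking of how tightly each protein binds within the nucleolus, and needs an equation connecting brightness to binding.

Consider a simple model in which existing sites, at concentration S, are all filled before injection. Occupants leave with rate constant k, and a constant fraction f of replacements carry the tag. Bound label at time t is then fS(1 − exp(−kt)). Sites made after expression begins, at concentration N, add fN. With nucleoplasmic label C and passive partitioning p, the background-corrected brightness ratio is

R = p + (f/C)[S(1 − exp(−kt)) + N].

When N and kt are both small, R approaches p. The most firmly held resident could therefore rank last. Extra mRNA raises C but cannot push f above one. The useful change is to raise N by using dividing cells.

This would explain why Xenopus oocyte nucleoli concentrate Gar1 and Nhp2 but not detectably Dkc1 or Nop10, whereas embryonic nucleoli concentrate Dkc1. The exchange rates are unmeasured, and newts may differ.

She should therefore measure Dkc1 in injected embryos after gastrulation, pilot Nop10 at both stages with Gar1 as a control, and avoid reading oocyte ratios as affinities.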